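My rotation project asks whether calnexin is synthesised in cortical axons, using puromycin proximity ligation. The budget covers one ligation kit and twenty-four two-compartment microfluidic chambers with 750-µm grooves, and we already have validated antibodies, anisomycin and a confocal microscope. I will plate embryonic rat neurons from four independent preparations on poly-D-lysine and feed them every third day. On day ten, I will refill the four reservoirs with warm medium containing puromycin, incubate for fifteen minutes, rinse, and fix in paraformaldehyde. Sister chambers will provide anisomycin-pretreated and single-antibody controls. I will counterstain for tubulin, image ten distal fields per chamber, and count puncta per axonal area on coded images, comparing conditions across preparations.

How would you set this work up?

Four independent preparations and coded images give you sound replication, and dendrites are unlikely to cross 750-µm grooves by day ten. Your anisomycin and single-antibody controls should expose nonspecific ligation. What they cannot tell you is where a labelled chain was made.

Filling all four reservoirs with puromycin labels the cell bodies, where most calnexin is presumably synthesised. Puromycin releases nascent chains from ribosomes, and fast transport at one or two micrometres per second could carry some through the grooves within fifteen minutes. I doubt that a large fraction would make the trip, but even a little could rival a sparse axonal signal. Those puncta would disappear with anisomycin and look just like local synthesis. Fortunately, the chambers let you keep the label away from the somata at no extra cost.

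Calnexin also brings its own ambiguity, because it is a chaperone that sits beside newly made proteins in the endoplasmic reticulum. Old calnexin next to another protein's puromycylated chain could give a punctum, however specific your antibodies are. I cannot judge how large that contribution would be, and resolving it would take something like acute depletion of the axonal transcript, which lies outside your budget.

I would keep six chambers per preparation, two for each condition, but give puromycin only to the axonal side. Add it through one axonal reservoir so that it flows along the channel, and keep the somatic reservoirs about 50 µL fuller with puromycin-free medium throughout the pulse and rinse. Treat the controls identically, with anisomycin present before and during labelling where required. If puncta exceed the controls across preparations, report them as axonal translation in close proximity to calnexin, which is consistent with its local synthesis but short of proof.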